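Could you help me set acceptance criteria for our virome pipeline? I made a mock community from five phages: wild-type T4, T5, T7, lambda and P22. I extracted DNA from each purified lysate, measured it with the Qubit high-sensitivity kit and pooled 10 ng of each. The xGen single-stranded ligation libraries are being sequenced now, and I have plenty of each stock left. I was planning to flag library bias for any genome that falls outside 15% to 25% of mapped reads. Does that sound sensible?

The detail that stands out is that you measured wild-type T4 with a dye. Its cytosines are hydroxymethylated and glucosylated, and Qubit appears to see only about a third of such DNA. Your 10 ng is probably nearer 30 ng. Since xGen recovers it fairly well, expect T4 at roughly twice its nominal share or somewhat more. Your rule could fail all five genomes in a perfectly usable library.

Here is what I would do.

1. Make sure the remaining stocks are free of RNA and free nucleotides, which would raise absorbance and exaggerate the correction.
2. Read each clean stock by both absorbance and Qubit, and divide the first concentration by the second. Ordinary DNA can also give a ratio above one, so look for T4 standing well above the rest.
3. Divide each ratio by the typical ratio of the four ordinary genomes to get k. Until then, use 3 for T4 and 1 for the others.
4. Calculate each expected share as k × m divided by the sum of k × m, where m is the Qubit mass. T4 gets 30/70, or about 43%, and each other phage gets 10/70, or about 14%. Divide by genome length and renormalize only if you want copy shares.
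5. Judge your mapped reads against those values. A T4 excess of that size, with the others shrinking together, points to quantification error.
6. To examine the library itself, build two pools by absorbance, one with wild-type T4 and one with a less modified counterpart. Apply no k to either.

Keep the acceptance window generous. Dye interference is an inference from limited data, and absorbance is an imperfect reference. The modification may also cost up to about half of T4's share during library preparation, so 43% could be high. Do stay with ligation, though, because multiple displacement amplification would all but erase T4.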